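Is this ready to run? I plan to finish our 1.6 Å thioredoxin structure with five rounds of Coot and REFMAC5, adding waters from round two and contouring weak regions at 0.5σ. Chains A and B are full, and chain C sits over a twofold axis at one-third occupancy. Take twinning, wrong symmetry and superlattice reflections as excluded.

One part of your model shares its space with a symmetry alternative. Averaging makes alternatives appear simultaneously, and a lower threshold merely shows more of each. Chain C's density will be interleaved with its mate's, so five rounds could entrench misassigned side chains and waters.

Change the plan to rebuild C in a temporary tripled cell. Pick the axis, perhaps a, where C, its mate and a vacancy pack without clashes in your space group. Include C once and A and B three times, all at full occupancy. Reindex as (3h, k, l) and extend the existing free-R flags to unmeasured reflections, so REFMAC5 fills them and separates the densities.

Each round, recopy the corrected A and B, use NCS restraints and validate geometry, because the map favours your model. Afterwards collapse to the true cell, set C and its solvent to 0.33, refine once against the original data, and check R-free before deposition.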